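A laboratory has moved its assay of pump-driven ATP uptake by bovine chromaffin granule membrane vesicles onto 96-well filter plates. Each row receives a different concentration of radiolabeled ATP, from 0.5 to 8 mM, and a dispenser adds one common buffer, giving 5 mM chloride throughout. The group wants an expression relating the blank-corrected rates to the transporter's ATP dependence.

ATP varies sixteenfold while chloride never moves. Write each rate as v = P(ATP) × f(chloride, ATP), where P is peak uptake and f is the fraction achieved. The chloride optimum rises with ATP, so f falls below one in the high-ATP rows, mimicking saturation. To recover P, titrate 0 to 100 mM chloride along every row, subtract matched bafilomycin blanks, and take each maximum. Dividing by membrane potential cannot remove f, because excess chloride abolishes uptake while most potential persists. Sulfate, phosphate and phosphoenolpyruvate add further inhibition, so omit them.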